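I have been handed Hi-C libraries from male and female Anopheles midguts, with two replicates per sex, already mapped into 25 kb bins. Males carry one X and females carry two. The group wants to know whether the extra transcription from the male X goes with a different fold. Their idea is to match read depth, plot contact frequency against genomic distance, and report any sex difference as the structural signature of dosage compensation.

These reads come from ligating DNA that lay close together. Mosquito homologs pair somatically, so the female X yields contacts within and between copies, while the male X has no partner.

Subtracting inter-homolog reads, whose share grows with distance, would steepen the curve. But a lone fibre can also refold. Fly simulations predict shallower decay with chromatin states unchanged, probably through greater flexibility. Matching depth leaves that effect in, and I could mistake it for compensation.

I will downsample raw cis counts, balance each chromosome without the first two diagonals, and fit log median contact against log separation, starting with 50–375 kb. Then I need a pairing control. I will simulate the same state-labelled X polymers twice, once tethered together and once started apart without tethers, rerunning the dynamics and fitting both alike.

I will also split measured and simulated curves by state, since flattening shared by inactive chromatin would fit lost pairing. The prediction rests on one fly model with inferred flexibility, so I should use midgut pairing estimates if available.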